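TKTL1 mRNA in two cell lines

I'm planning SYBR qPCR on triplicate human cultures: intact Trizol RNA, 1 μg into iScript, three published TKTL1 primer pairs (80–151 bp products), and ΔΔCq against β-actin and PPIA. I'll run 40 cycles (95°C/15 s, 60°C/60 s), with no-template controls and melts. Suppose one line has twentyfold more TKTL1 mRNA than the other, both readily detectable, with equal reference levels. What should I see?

Let's start with the arithmetic. If the product doubles each cycle, twentyfold more template reaches threshold log₂(20), or about 4.3, cycles earlier. We then ask what else differs between the measurements, and whether it cancels.

TKTL1 and the references might amplify with different efficiencies. However, we compare each amplicon with itself across the two lines, and the reference levels are equal, so their Cq difference is zero whatever their efficiency. TKTL1's own efficiency does not fully cancel, but it matters only over the few cycles separating the lines. At 90% efficiency, we get a gap of about 4.7 cycles and report roughly 25-fold. At 95%, we get 4.5 cycles and roughly 22-fold. Short products from intact RNA should be around this range, so the error is modest. With equal input and the same preparation, we also have little reason to expect efficiency to differ between lines.

Genomic DNA carried through Trizol would not cancel, because it adds proportionally more signal to the lower line, and no-template controls would miss it. To roughly halve our ratio, though, it would have to amplify with these primers and match that line's cDNA signal. With the transcript readily detectable in both lines, that is unlikely across three primer pairs, particularly any spanning introns. A control without reverse transcriptase would check it.

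We should therefore see TKTL1 come up about 4.3 cycles earlier in the higher line with all three primer pairs, although their absolute Cq values may differ. β-actin and PPIA should each have nearly the same Cq in both lines. With the lower line as calibrator, ΔΔCq should be about −4.3, giving roughly twentyfold against either reference. Each product should give a single melt peak shared by both lines, and the no-template controls should show no specific product.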